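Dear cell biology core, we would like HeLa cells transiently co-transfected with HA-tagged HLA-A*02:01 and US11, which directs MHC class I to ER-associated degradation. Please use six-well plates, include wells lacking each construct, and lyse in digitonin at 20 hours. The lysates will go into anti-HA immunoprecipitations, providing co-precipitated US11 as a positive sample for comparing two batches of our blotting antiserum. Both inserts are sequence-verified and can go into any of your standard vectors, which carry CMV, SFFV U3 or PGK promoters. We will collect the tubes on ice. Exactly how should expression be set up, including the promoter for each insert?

What these people need is a dependable US11 band in an anti-HA precipitate. A blank lane would look like bad antiserum, so I should consider what else could leave it blank.

Faulty inserts are excluded by sequencing. Dissociation during lysis is unlikely, because digitonin generally preserves membrane protein complexes and the tubes will stay cold. HLA-A2 is a good US11 substrate, so recognition should be fine, and twenty hours is enough for expression from a strong promoter in HeLa.

The serious possibility is that US11 destroys the bait. If it clears heavy chain as quickly as the cells make it, little HA-tagged protein will remain to bring US11 down. I therefore want heavy chain synthesis to outrun degradation, which favours CMV. A weaker promoter for HLA would make sense for demonstrating downregulation, but here saturating the pathway is useful.

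Should I also weaken the US11 promoter? PGK would spare bait, but US11 is the very protein being detected, and endogenous class I will compete for some of it. SFFV U3 would probably express adequately, though I can set the balance more predictably with one promoter and unequal DNA amounts. Overexpression artefacts matter little when the product is simply a blotting sample, and the requested single-construct wells will expose nonspecific US11 recovery and cross-reacting bands.

I will put both inserts under CMV and transfect HeLa at about 80% confluence with 1.5 µg HA-HLA-A*02:01 and 0.5 µg US11 plasmid per well, replacing each omitted construct with empty vector. At 20 hours I will lyse in cold 1% digitonin with protease inhibitors and hand over cleared lysates on ice. I am fairly confident this will give readily detectable co-precipitated US11.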